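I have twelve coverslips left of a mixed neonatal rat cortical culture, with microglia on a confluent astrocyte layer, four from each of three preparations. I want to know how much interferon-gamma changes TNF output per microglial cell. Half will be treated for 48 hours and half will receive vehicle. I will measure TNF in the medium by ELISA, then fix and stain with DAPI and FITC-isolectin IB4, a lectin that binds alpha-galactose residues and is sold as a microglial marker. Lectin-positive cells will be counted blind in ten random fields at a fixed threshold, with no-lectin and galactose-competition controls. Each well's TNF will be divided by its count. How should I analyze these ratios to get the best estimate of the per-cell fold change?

The ratio estimates output per cell only if the count captures the same fraction of microglia in both arms. The first question is therefore what else 48 hours of interferon-gamma could change.

Proliferation or death would alter cell number, which the division is meant to handle. An endpoint count only approximates the population that secreted over two days, but this matters little unless numbers shift substantially. Astrocytes could contribute TNF, although microglia are generally the dominant source in such cultures, so this limits the wording more than the design. Differences between preparations largely cancel if each supplies two treated and two vehicle coverslips.

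The stain is harder to dismiss. IB4 reports a surface sugar, and its binding to microglia and macrophages is known to vary with activation state. That is background knowledge, and the size and direction of any shift in this culture are uncertain. Interferon-gamma can also change cell shape, and hence brightness per pixel. At a fixed threshold, dim cells could enter or leave the count because of treatment alone. If detection rose from 60% to 90%, a true threefold increase would read as twofold.

The planned controls would miss this. Omitting lectin and competing with galactose establish that the signal is specific, while blinding removes observer bias. None establishes equal detection. DAPI alone cannot supply the denominator because it includes the astrocytes. The bias is only a risk, but it would repeat across preparations, and no analysis of the ratios could remove it.

The denominator should therefore be secured before the last coverslips are stained. Add an antibody to the nuclear myeloid factor PU.1 in a separate channel, and count positive nuclei, confirming that they separate clearly from background in both arms. Divide TNF by that count, take logarithms, and calculate the treated minus vehicle mean within each preparation. Average the three differences and back-transform, using a t interval with two degrees of freedom. Report this as the fold change in culture TNF per microglial cell, with the three individual estimates shown.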